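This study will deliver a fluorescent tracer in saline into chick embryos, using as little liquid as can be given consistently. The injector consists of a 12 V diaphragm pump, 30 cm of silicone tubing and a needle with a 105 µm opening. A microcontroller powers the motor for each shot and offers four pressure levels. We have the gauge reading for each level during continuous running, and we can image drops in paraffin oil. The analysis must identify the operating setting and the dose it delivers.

A quick calibration at the gentlest level could report a minimum about twice as large as the injector can achieve. Liquid emerges only above the capillary pressure 2γ/R, where γ is interfacial tension and R is meniscus radius. A weakly driven pump probably reaches this pressure late and inconsistently, so reliable shots require long pulses and larger drops. Putting our gauge readings into Poiseuille's equation could also greatly overstate the dose, since a short pulse probably ends well before pressure levels off.

The primary search will therefore use the highest pressure level and pulses of 10 ms or less, without a restrictor.

1. We will fire ten shots at 10 ms, image each beside a micrometer, and record any failures.
2. Each diameter will be converted by V = πd³/6, so that 363 µm corresponds to 25 nL. We will report mean volume and its coefficient of variation.
3. At unchanged pressure, duration will fall in 1 ms steps until shots fail or variation climbs sharply. The shortest stable duration will be the candidate setting.
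4. Durations above 10 ms will establish the upper boundary, with instability possible by roughly 25 ms.
5. Volume will be regressed on duration between those boundaries, with a free intercept. Excluded settings will be listed with their failure counts.
6. A lower level will be calibrated only if jetting occurs or larger doses are needed. It should offer better linearity at the cost of a higher minimum.
7. A fresh set of drops at the candidate setting will supply the reported dose. We will plan for a standard deviation of around 15% of the mean.

Support for these starting values is limited, and the mechanism is inferred, so our measurements will take precedence. Calibration will be repeated for every needle, solution and pressure. Because tissue adds backpressure, delivery into embryos will need its own pressure and duration checks.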